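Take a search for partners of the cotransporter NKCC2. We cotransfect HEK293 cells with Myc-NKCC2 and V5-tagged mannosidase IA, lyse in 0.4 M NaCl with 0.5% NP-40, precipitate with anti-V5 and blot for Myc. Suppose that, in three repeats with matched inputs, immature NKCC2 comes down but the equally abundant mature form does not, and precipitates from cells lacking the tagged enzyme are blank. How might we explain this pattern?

Let's draw the route first. NKCC2 acquires high-mannose glycans in the ER and carries them into the early Golgi, where mannosidase IA trims them. Further processing produces the mature, complex-glycosylated form, which moves on to the surface. So the immature form both shares a location with the enzyme and carries the sugars it recognises.

Could we just be seeing overexpressed proteins sticking together? The blank precipitates rule out appreciable binding to the beads or antibody. For indiscriminate sticking to the enzyme or shared membrane fragments, we have an internal comparison: mature NKCC2 is equally abundant, has the same transmembrane segments and stays behind. The detergent and 0.4 M salt also discourage loose associations. Aggregation would have to be confined to the immature form, which is possible for a folding intermediate, but nothing here points to it, and the enzyme's normal biology already predicts this selectivity.

Our best explanation is that mannosidase IA associates selectively with core-glycosylated NKCC2 early in the secretory pathway, probably in the cis-Golgi or at the ER–Golgi interface, and that the association ends as NKCC2 matures. That fits a role in glycan processing or quality control, although we haven't established direct contact or its extent at endogenous levels.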